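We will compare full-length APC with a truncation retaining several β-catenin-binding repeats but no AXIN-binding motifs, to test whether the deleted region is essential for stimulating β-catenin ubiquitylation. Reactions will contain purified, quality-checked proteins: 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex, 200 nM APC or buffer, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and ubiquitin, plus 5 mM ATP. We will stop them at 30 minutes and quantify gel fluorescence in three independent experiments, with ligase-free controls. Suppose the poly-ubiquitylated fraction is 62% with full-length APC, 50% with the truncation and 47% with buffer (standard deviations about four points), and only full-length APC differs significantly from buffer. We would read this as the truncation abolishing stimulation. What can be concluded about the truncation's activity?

Full-length APC adds 15 points over buffer, and the truncation adds 3. With standard deviations of four and three replicates, each difference has a standard error of about 3.3, giving a 95% interval of roughly ±9. The truncation's effect therefore lies between about −6 and +12, which includes both nothing and a substantial share of the full-length effect. The direct comparison, 12 ± 9, does suggest that it yields less product than full-length APC.

Would more replicates settle it? I need to consider what the endpoint measures. Protein quality is checked, and ligase-free controls cover ligase-independent signal. But buffer alone already converts 47%, or 470 nM substrate. That makes sense, because AXIN1 binds β-catenin and both kinases, so it can drive phosphorylation without APC. At 150 nM, the complex needs only about three turnovers in 30 minutes to produce that background. It may be largely bypassing the help that APC gives in capturing substrate.

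I also can't treat these fractions as rates. With simple first-order conversion, full-length APC would be stimulating only about 1.5-fold. A truncation retaining a third of that stimulation would give about 53%, which I couldn't distinguish from 50%. If the reactions are nearing a plateau, larger early differences could have disappeared by 30 minutes.

Can I assume that losing the AXIN-binding motifs makes stimulation impossible? No, the remaining repeats can still bind β-catenin and could affect its phosphorylation or delivery to the ligase. That is the very possibility being tested.

I would conclude that the truncation appears less effective under these conditions, with its residual activity unresolved. Before calling the deleted region essential, I would lower the AXIN1 complex until full-length APC gives a large stimulation, then compare initial rates for all three conditions, reporting the truncation's effect with its confidence interval.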